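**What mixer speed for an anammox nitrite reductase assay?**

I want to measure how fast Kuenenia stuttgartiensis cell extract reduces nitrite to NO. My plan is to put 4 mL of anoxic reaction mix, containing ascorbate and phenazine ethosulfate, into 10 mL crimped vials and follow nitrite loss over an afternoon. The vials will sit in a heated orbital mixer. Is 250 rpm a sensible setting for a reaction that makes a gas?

**Best answer**

Set it to zero. Kuenenia preparations show less nitrite-reducing activity in this assay when shaken than when left standing, so your plan would understate the rate.

You are right to think about the gas, though. Enlarging the headspace or flushing it with nitrogen raises activity, presumably by drawing off inhibitory NO. That makes agitation sound helpful too, but it has the opposite effect on the rate. Your 4 mL fill leaves little gas space, and I would go down to 0.3 mL in a 20 mL vial.

Make up anoxic 200 mM phosphate, pH 6.2, containing 1 mM ascorbate and 0.2 mM phenazine ethosulfate. Add extract to 20–40 µg of protein per mL, start with 0.5 mM nitrite and seal. Incubate in the dark at 30 °C for 2–4 hours, and subtract the nitrite lost from enzyme-free blanks.

You need not worry that an unmixed reaction will stall, as crude extract at 20 µg per mL holds its rate for four hours. Start at that concentration, in the bigger vials, with the mixer supplying only heat.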